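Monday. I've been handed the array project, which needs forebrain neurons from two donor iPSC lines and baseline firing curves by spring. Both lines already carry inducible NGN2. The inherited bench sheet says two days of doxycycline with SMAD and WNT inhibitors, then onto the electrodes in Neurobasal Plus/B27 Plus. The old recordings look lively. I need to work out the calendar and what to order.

Lively traces tell me nothing about region. Neurons this young can still be redirected, and going straight into Plus would pull them posterior however well I patterned them. So I'll order plain Neurobasal and B27 minus vitamin A for their first seven days on electrodes, saving Plus for afterward.

The inhibitors also come too late. I'll book six days of LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM), then wash and induce. These donors are untested, so I'll keep spare wells to confirm high FOXG1 and TBR1 and low HOXA1 a fortnight after plating.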